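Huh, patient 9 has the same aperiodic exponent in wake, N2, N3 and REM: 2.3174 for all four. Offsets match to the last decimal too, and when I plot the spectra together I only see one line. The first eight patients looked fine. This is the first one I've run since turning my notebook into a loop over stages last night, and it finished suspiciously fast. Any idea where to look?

Your loop is almost certainly using the same data or result four times. Restart the kernel, then print the stage, epoch count and data mean on each pass.

1. If the means match, look for a leftover notebook variable or hardcoded stage, such as `epochs` where you meant `epochs[stage]`.
2. If they differ, check that the spectrum is recomputed inside the loop. A cache filename without the stage would reload the first result and explain the speed.
3. If the spectra differ inside the loop but match afterwards, you're storing one reused array or model. Create a fresh one each pass.

Once it's fixed, delete patient 9's cached outputs, rerun, and confirm that the loop reproduces patient 8's old numbers.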